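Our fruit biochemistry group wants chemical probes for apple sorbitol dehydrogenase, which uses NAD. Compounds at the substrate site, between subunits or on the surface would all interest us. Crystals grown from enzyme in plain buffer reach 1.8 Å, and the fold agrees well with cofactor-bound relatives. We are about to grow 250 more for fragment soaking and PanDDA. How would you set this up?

I would make that batch as NAD co-crystals. Your present crystals may diffract beautifully while the loops around the vacant cofactor site differ in each one. Since PanDDA searches for deviations from a shared background, those loops could supply most of your events.

Mix in 5 mM NAD before crystallization, raising it if necessary to keep free NAD in the drop at least 20 times Kd. The sites you care about should remain available. The gain is uncertain for an untested enzyme, so confirm that solvent-only soaks give ordered loops without recurring events before scaling up.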